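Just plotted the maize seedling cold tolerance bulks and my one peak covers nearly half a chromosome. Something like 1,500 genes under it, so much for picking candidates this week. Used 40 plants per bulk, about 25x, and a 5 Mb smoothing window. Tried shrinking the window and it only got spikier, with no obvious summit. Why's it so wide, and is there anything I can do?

The width most likely reflects too few recombinations. Assuming these are F2s or similar, 40 plants per bulk carry few crossovers near the locus, and maize recombines so little around its centromeres that a modest genetic interval can cover 100 Mb. Smaller windows just expose the sampling noise at 25x.

Replot the allele frequency difference against genetic position from a published map. A peak that becomes compact points to suppressed recombination. If it stays broad, suspect limited sampling or two linked QTL. A flat top with sharp edges could also mean an inversion.

- Start by genotyping the 80 plants individually, if you kept tissue, with 10 to 15 KASP markers across the region. This confirms the effect and shows the breakpoints.

- For a real gain, screen 500 to 1,000 more kernels or seedlings with flanking markers, self the recombinants, and cold test about 20 progeny each. Family means are much more reliable than single seedlings.

- If you prefer bulks again, use 100 to 200 plants per tail at 50 to 100x. Resequencing the present bulks more deeply will help little.

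If the locus is pericentromeric, even that may leave hundreds of genes, so prioritise by parental coding differences and expression under cold. This week, I'd order markers and sow seed.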